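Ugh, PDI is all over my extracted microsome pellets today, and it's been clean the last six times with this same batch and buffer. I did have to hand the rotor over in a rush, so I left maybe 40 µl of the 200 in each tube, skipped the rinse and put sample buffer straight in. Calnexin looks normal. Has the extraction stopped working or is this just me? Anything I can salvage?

It's almost certainly carryover. Leaving 40 of 200 µl puts 20% of the released PDI into the pellet sample, which is plenty for a strong band. Calnexin would look normal because it's in the pellet anyway.

You can't respin now that sample buffer has dissolved the membranes, but you have options:

- If you kept the supernatants, run them beside the pellets. After scaling signals to whole fractions, subtract a quarter of the recovered supernatant signal from the pellet (40 µl left versus 160 µl removed). PDI should fall to about its usual background. The same correction gives a rough estimate for your protein.
- For a figure or reliable numbers, extract another aliquot with the same buffer. Remove all the supernatant with a fine tip and rinse the pellet gently. Only if PDI persists would I check the pH and remake the buffer.

Next time someone needs the rotor, draw off the supernatants straight away, then leave the pellets on ice and rinse them after the handover.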